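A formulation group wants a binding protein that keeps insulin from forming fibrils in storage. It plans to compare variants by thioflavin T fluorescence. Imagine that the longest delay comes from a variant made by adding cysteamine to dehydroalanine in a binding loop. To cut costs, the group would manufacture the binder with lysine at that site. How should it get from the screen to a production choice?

An aggregation curve reports on the exact protein tested, and near-identical side chains can act differently.

**Does the hit justify making the lysine version?** No. In DesAb-Aβ(3–9), cysteamine at position 138 improves inhibition of Aβ42 aggregation in vitro, while lysine doesn't, even after identical treatment. For insulin binders, the substitution is unproven.

**What should be compared?** Assay the parent, fresh adduct, untreated lysine variant and lysine variant given the full chemistry together, at matched concentrations.

**Which should be manufactured?** Make the adduct unless the untreated lysine variant delays fibril formation equally well.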